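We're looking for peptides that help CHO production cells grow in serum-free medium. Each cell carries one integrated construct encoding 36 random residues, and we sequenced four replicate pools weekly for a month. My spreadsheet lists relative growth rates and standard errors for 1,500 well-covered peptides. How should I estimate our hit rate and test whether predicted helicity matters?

Start by sorting those rows into families. Cloning and propagation can generate variants a residue or two apart, with good coverage in all four pools. Analyzed row by row, one founder could cast a fifth of the votes and create a convincing but false helicity trend. That scale comes from limited bacterial evidence, so establish your own.

Plot the Hamming distance for every pair, including fixed flanking residues, or use edit distance if there are indels. Expect unrelated peptides near 34 mismatches. Sweep the single-linkage cutoff and select a value from the stretch where clusters stay the same. If no stretch appears, read the alignments and report alternatives. Check whether big families hold most hits.

For the rate and its interval, count one peptide per family, chosen by lowest standard error, and score whether it rose significantly. Give both totals.

For helicity, fit a random intercept per family, then verify the trend among the chosen peptides alone.

Remember that a hit has merely beaten the pool mean, and that peptides lost early remain unmeasured.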